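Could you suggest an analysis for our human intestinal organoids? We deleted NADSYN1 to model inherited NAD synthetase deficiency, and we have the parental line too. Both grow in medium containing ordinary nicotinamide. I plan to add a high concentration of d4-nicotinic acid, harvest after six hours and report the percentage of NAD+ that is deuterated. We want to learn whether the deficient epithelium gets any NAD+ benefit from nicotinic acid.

What stands out is that your cells have no synthetase but do have a supply of unlabeled nicotinamide. Intestinal epithelium can express BST1, which exchanges the base of nicotinic acid riboside (NAR) for nicotinamide. That produces nicotinamide riboside (NR), which enters NAD+ without the deleted enzyme. Your tracer could thus deliver ribose while leaving its ring behind, and percent deuteration would stay near zero even as the pool grew.

1. Sketch the fate of the ring. The Preiss–Handler pathway retains it, whereas exchange releases it as free d4-nicotinic acid.
2. Give each line tracer or vehicle in independent replicate cultures, keeping nicotinamide identical. The knockout vehicle group matters most, because an unlabeled gain is invisible without it.
3. Measure NAD+ M+0 through M+4 against standards, correct for natural abundance, and express the amounts per milligram of protein. Expect retained rings mainly at M+3, since redox cycling strips one deuterium.
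4. For each line, compute Δ = mean(tracer) − mean(vehicle), with confidence intervals, for unlabeled, labeled and total NAD+. Let Δtotal answer your question about benefit, whether or not label appears.
5. Check for labeled NAD+ in the parental line to confirm that the tracer works.
6. Measure NAR, NR and nicotinamide isotopologues in those same extracts. A total gain matched by M+0, alongside more labeled NAR and more unlabeled NR, favors exchange. Without those riboside changes, the route remains open, and reduced NAD+ breakdown could be responsible. If nicotinamide acquires label, exchange could also imitate direct incorporation.

The evidence for this bypass is limited and comes from heavily dosed mice and recombinant enzyme. BST1 has a Km for NAR of about 2.5 mM, so check that your organoids express it and accumulate NAR. Before crediting BST1 with any rise, delete it as well and see whether the rise disappears.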